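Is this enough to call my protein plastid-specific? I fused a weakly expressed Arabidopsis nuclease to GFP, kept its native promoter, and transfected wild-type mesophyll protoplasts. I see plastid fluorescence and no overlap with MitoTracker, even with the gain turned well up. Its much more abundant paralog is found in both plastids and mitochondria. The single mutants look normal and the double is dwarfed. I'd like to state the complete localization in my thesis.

Not yet. Your mutants suggest redundancy, and an abundant paralog can make its partner undetectable in one organelle even at high sensitivity. The most useful thing to change is the genotype.

Make protoplasts from a verified knockout of the paralog and from wild type, and give both your current construct. Avoid the dwarfed double mutant. For a second test, give wild type a UBIQUITIN10-driven fusion. Include the tagged paralog as a positive control, plus MitoTracker-only cells from each genotype for thresholds.

About a day later, image with shared settings chosen for faint mitochondria. Count positive cells per preparation using single sections, as projections can fake overlap.

Mitochondrial GFP in both the knockout and the overexpressing cells supports dual targeting. If only overexpression shows it, mistargeting remains possible. Check whether your transcript rises in the knockout, and search wild-type mitochondrial proteomes for your nuclease.

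In the thesis, say which conditions revealed each location, without inferring wild-type amounts. This behavior is known from a single pair and is unexplained, so don't attribute it to import competition.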